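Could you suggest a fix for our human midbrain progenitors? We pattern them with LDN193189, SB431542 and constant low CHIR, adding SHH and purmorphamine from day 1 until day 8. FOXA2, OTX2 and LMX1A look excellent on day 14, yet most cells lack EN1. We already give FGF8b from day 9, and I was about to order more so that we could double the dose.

Try continuing purmorphamine at 2 µM until harvest first. Your three good markers become widespread before Hedgehog stimulation has finished its job, so longer exposure can lift EN1 without moving them. Extra FGF8 alone may accomplish little.

The evidence is thin, so test this against day 8 removal in three or more differentiations, changing nothing else and fixing both groups together. Keep the schedule that repeatedly yields more EN1/LMX1A double-stained cells per total nuclei, with FOXA2 and OTX2 intact. Check that GBX2 and KROX20 remain low to exclude hindbrain.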